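How broken must an enzyme be before it stops working? Replace one of the three cysteines gripping its iron-sulfur cluster, rebuild the cluster chemically, and its spectrum can look almost normal, with much of the activity intact. The plentiful iron and sulfur probably load even a damaged site.

I mention this because favourable conditions can make something handicapped appear whole. Now to your project.

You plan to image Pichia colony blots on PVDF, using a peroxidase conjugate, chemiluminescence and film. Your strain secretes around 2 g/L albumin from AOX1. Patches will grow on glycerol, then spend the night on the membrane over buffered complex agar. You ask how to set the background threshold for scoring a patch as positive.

A threshold needs a true zero, and a producer that is merely turned down may supply plenty for a sensitive detector. Leaving out methanol would be your single cysteine replacement, while overnight capture and amplified detection would flatter the remainder as rebuilding does. Your threshold would sit too high, and real producers would score negative.

With nitrocellulose and colour staining, a strong secretor can be as dark without methanol as with 1%, probably from derepression plus saturation. Only weak secretors visibly respond, around 0.05–0.2%. That evidence is modest, and for PVDF and film I can only suspect the same. So set your threshold from empty-vector patches on each membrane. In a pilot, put both strains on 0 and 1% methanol, incubate the plates apart, wash off the cells, and take matched short and long exposures. Choose one that shows the induced producer clearly while the empty-vector patches remain faint.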